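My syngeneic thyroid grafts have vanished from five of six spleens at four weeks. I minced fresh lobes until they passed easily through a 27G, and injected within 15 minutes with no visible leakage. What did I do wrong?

Most likely you minced too finely. A 27G has a bore of about 0.2 mm, so getting tissue through easily tends to rupture follicles, and small debris can wash out through the splenic vein to the liver without visible leakage. The spleen restores blood supply in about two days, so this damage probably matters more than central hypoxia.

Next time, cut pieces of about 0.7 mm and inject through a 20G. They deform to pass its slightly narrower bore, and larger pieces risk bleeding. If mice bleed, use 0.5 mm through a 23G. Alternatively, place them in a shallow splenic pocket with a trocar or wide cannula. Seal the site with gentle pressure and gelatin sponge. The size effect may not hold in every lab, so check it against your current mince at equal tissue mass.

The second possibility is too little TSH drive. Grafts stay small if recipients retain their thyroids or receive thyroxine, so thyroidectomize them and confirm that TSH has risen. Third, much of the dose may have stayed in the needle hub, so flush it into a dish and look. Also avoid putting male tissue into females, which can reject it even within a strain.

Before changing anything, check that the grafts are really gone, since tiny deposits are easily missed. Step section the whole spleens and stain for thyroglobulin or PAX8. Then put a fresh preparation through the needle and examine it. Few intact follicles would implicate the preparation, while plenty would point to washout or the host.

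Include two or three kidney capsule grafts in the next round as positive controls. Unless you need portal drainage, I'd switch to that site if larger pieces also fail, since grafts there stay put and are easy to find.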